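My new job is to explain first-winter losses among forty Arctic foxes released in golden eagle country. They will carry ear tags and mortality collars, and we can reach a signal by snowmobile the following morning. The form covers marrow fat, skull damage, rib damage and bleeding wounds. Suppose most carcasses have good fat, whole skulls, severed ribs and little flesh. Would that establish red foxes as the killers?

That inference runs from how a body was eaten to how it died. Eating tends to erase the signs of killing while leaving conspicuous signs of its own, so the surviving damage can point at the wrong animal.

A night is ample here, as birds can strip a fox in four hours. Feeding eagles sever ribs, and can kill Arctic foxes without holing the skull. Good fat only argues against starvation. I could thus book eagle kills as mammal kills and prompt a pointless red fox cull.

The form needs a new first line: open the mouth. Feathers sometimes persist there when the wounds have gone, probably because the victim bit its attacker. I'll record jaw position, search from teeth to throat, photograph what I find and keep it dry for identification. Next I'll swab wound margins for DNA and skin the nape and shoulders, separating talon punctures with hemorrhage from paired, crushing bites. Tooth marks on ribs will tell me only who fed. Identified eagle feathers in the mouth, with no evidence of another killer, will mean a probable eagle kill, while bare bones and an empty mouth will stay undetermined.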